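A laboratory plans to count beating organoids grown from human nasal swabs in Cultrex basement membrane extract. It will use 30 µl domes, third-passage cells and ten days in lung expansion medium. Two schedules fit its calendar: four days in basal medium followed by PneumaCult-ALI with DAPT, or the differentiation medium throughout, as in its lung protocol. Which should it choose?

The second schedule carries a method across tissues on the assumption that both start in the same physical state. Yet a signal to build something may achieve little if there is nowhere to put it, however long the signal lasts.

In this case the things being built are cilia, which normally point toward the centre of an embedded organoid. Lung organoids are hollow throughout expansion. Nasal swab organoids in Matrigel can remain mostly solid and finish with scarcely any beating, probably because they lack that cavity. A similar gel invites the same suspicion, although it does not establish the outcome. The direct switch could thus make capable cells look poor at ciliation.

The first schedule is the better starting choice, because it gives the lumens time to open. The basal medium is Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or DAPT. Replace it on day 2, and on day 4 check that hollow organoids are more frequent and their cavities wider. Then supply complete PneumaCult-ALI with 10 µM DAPT every other day, and score all organoids on days 10–14. Because the benefit is inconsistent between laboratories, put a few domes on the direct schedule to see whether it holds in this gel.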